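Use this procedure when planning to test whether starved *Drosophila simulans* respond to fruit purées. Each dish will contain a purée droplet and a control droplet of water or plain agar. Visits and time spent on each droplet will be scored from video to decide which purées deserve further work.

1. Include both controls, because they may disagree. Starved *D. suzukii* females in laboratory leaf assays visit agar at least five times as often as water, though this is unconfirmed for *D. simulans*.
2. Match droplet volumes and keep refilling the water, which evaporates.
3. Run about eight dishes of agar against water to expose any difference.
4. Run about eight of purée against each control, since food doesn't always stand out beside agar.
5. Keep refilled water if the controls score similarly. Report both if they yield different verdicts.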